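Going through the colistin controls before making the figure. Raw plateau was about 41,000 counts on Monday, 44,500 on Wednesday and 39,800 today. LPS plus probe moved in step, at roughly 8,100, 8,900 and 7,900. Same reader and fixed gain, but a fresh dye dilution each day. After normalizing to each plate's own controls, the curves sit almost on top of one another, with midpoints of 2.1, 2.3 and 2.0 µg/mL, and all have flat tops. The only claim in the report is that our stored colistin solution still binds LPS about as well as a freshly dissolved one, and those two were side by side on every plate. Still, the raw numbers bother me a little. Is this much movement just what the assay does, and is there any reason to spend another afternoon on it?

Yes, this is ordinary day-to-day movement, and it doesn't need another afternoon. The raw counts span about 12%, but the plateau is almost exactly five times the baseline on all three days. The whole signal is scaling together, just as you'd expect from slightly different dye dilutions, and normalizing removes that. Midpoints of 2.0 to 2.3 µg/mL with flat tops are good agreement.

Your claim also rests on stored and fresh colistin measured side by side, so any daily shift affects both equally.

Go ahead and make the figure. Plot the normalized stored and fresh curves together, give the midpoints for each, and note in the legend that the three runs were normalized to their own plate controls. "Stored and freshly dissolved colistin showed comparable LPS probe displacement in three independent runs" would cover it, along with the storage time and temperature.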